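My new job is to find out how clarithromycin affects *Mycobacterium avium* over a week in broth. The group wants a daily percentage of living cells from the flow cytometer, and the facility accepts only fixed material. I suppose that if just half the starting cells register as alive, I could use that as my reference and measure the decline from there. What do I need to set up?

Above all, I need a believable starting value, and half is too low to accept. Young *M. tuberculosis* H37Rv reads about 90–95% calcein-only when given calcein violet-AM and Sytox green and then fixed. A waxy wall and formaldehyde therefore don't automatically mean a weak result. That benchmark comes from another species, so I'll borrow it provisionally.

I'll stain for an hour in darkness at 37°C with fresh calcein and the Sytox, spin down, and only then fix. Alongside single-dye controls, I need unstained cells to define calcein positivity, young untreated cells to bound the live region, and heat-killed cells to locate the dead one.

A week is long enough for age to matter. In H37Rv, double-positive cells build up after roughly day four without any drug, so each treated sample gets an untreated partner of equal age. I'll plate both, because a calcein-positive cell can fail to form a colony after antibiotics.

Before dosing, I'll look for about 90% live in young cells, next to none in killed cells and half in an even blend. I'll chase any shortfall through clumping, gates, dye and culture age, and add clarithromycin when all three read correctly.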